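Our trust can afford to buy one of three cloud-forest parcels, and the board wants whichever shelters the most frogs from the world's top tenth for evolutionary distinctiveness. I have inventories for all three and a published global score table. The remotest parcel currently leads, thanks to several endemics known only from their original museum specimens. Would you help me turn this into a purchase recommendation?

A quick tally could buy the wrong forest. Frogs known only from old specimens often lack DNA, so the leading parcel's advantage may rest on imputed scores. Those can be biased even where tree-derived entries remain sound. Borrowing a genus or family average adds something like 40%, dividing up relatives' scores can remove up to half, and hybrid rules are no guarantee for any particular frog.

Trace the origin of every score in the inventories, including the low ones. Then obtain the best-sampled dated frog phylogeny and generate complete trees, with each unsequenced species confined to its genus or family. Divide every branch's length equally among its descendant species and total each frog's portions. Set the global top tenth from the median totals, and only then filter by parcel. Repeat the tally on each tree to show the board how often each parcel wins.

If time is too short, count tree-derived qualifiers first. Add imputed frogs whose split from their nearest living relative is older than the cutoff score, and show undecided ones as unresolved. These biases have not appeared consistently across labs, so compare published and recalculated values for the deciding species before committing money.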